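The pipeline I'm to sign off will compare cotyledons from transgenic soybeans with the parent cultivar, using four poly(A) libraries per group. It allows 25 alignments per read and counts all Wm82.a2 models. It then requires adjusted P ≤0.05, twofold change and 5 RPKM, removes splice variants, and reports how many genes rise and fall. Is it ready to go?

These filters ask whether a signal is strong and repeatable, but none establishes what produced it. An abundant impurity spread across many database records can satisfy them all. Whenever its level differs between groups, those records arrive in the results together.

Leftover ribosomal RNA fits that description. Should the transgenics have less, perhaps for extraction reasons, I'd overstate how many genes they turn down. Should they have more, the error would reverse.

Dozens of Wm82.a2 "genes" are actually ribosomal DNA segments, and they can get through this very combination of settings. They can account for a quarter to a third of one direction, though the evidence is narrow and our share may differ.

Before signing, I'll add a sequence screen against nuclear and organellar rRNAs, beginning at 90% identity over 100 bases, plus a plot of rRNA fraction by group and batch. Flagged models will be excluded ahead of normalization, while ribosomal protein genes stay. RPKM will use mapped non-rRNA reads, and the report will show rises and falls both with and without the flagged models.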